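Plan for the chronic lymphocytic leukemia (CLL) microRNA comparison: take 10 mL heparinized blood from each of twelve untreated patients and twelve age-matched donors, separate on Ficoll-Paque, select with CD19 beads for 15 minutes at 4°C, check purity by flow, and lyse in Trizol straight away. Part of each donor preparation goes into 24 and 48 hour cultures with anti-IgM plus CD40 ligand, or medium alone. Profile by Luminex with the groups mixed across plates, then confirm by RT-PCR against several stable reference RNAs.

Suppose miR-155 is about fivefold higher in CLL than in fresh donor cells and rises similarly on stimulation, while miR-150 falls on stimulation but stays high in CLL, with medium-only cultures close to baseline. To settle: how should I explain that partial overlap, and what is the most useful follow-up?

CD19 is a co-receptor for the B cell receptor, so positive selection could in principle deliver an activating signal. To explain this pattern, though, it would have to change mature microRNA levels severalfold before lysis. That generally takes hours of transcription and processing, and these cells get 15 minutes at 4°C followed by prompt lysis. Patients and donors are selected identically, and the medium-only cultures, which had time to show any delayed effect of the beads, stay near baseline. The selection can stay as it is.

The partial overlap is best read as biological. CLL cells share part of the normal activation programme, shown by high miR-155, but lack the fall in miR-150 that accompanies acute stimulation. That fits chronic or intermittent signalling in tissues, with circulating cells now largely quiescent, or altered regulation of one or both microRNAs in the leukemia. I'll describe it as a partial activation-like profile, since resemblance alone doesn't establish the cause.

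The most useful follow-up is to give CLL cells the same anti-IgM plus CD40 ligand treatment, alongside medium alone, for 24 and 48 hours. I'll measure both microRNAs by RT-PCR, with viability and CD69 or CD86 to confirm a response. If miR-150 falls, its regulation is intact and circulating cells are simply not receiving that stimulus. If it stays high despite clear activation, its control has become uncoupled from activation in CLL.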